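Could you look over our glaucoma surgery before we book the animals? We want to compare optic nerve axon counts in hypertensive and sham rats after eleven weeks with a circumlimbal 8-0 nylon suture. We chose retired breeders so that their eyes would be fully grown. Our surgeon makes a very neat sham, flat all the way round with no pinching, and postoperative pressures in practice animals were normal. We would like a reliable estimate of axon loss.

Your estimate could come out too low, because that neat sham can itself cause glaucoma. Flat loops seem to tighten with time, often producing persistent hypertension after three to five weeks, and fully grown eyes are still susceptible. Here is what I would do.

1. Above all, ask your surgeon for a much slacker sham. Gaps must remain visible between the nylon and conjunctiva after the last securing throw. Otherwise, retie it, even if forceps fit underneath.

2. Photograph a pilot batch and monitor it for at least five weeks, then match the loops that left pressure unchanged. There is little evidence on how much slack is enough, or on whether another knot helps.

3. Take awake pressures from both groups every week, in the same time slot, through week eleven.

4. Write down your acceptance criterion before operating. If it suits your baselines, require at least 80% of each sham's readings to fall below 20 mmHg. Look for upward drift as well, and list every exclusion.

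5. Book additional rats, since a minority of properly loose shams may still become hypertensive.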